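How can an inactive enzyme give a healthy rate? Preparations of yeast complex I sometimes carry another enzyme that consumes the same substrate, NADH. The instrument records both, and the amount of contaminant varies between preparations. Biochemists get around this with a modified substrate that essentially only complex I accepts.

In general, a signal open to several contributors overstates any one of them, especially one that is barely working.

**Exercise**

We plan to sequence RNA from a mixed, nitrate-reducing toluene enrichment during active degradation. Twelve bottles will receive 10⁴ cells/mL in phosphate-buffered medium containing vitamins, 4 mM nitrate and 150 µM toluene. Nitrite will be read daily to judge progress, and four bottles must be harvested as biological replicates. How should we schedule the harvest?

**Solution**

The schedule depends on an activity that many organisms share, and such a clock runs ahead when bystanders start first. Nitrite stands where the NADH rate did, and cells feeding on the medium stand where the contaminant did. Four bottles with matching nitrite might all yield RNA from before toluene degradation. There is no selective nitrate to switch to, so specificity must come from measuring the hydrocarbon.

Heavily diluted benzene enrichments can grow and release about 0.5 mM nitrite before consuming benzene, probably on vitamins or other additives, and nitrite slows once consumption begins. For toluene this is only a suspicion. Test it with inoculated toluene-free bottles, which should show similar early nitrite if other donors are responsible. Meanwhile, follow toluene by gas chromatography in all twelve, and harvest four at the same measured stage, such as half depleted, even if they reach it on different days.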